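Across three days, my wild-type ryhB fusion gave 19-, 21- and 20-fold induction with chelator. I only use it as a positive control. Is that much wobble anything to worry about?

No, that is excellent reproducibility. Your results average 20-fold with a standard deviation of 1, so the day-to-day variation is about 5%. Reporter assays commonly vary by 10 to 20% between days, and a fold induction is especially prone to wobble because it depends on a small uninduced value. A 5% shift in that baseline would account for your whole spread.

The positive control is there to show that the chelator limited iron, Fur repression lifted and the assay detected it. Yours did that on all three days, so you don't need extra repeats or any change to the protocol.

As you carry on, I would use it this way:

1. Keep including it in every experiment, and compare your test strains with the wild type from the same day, since they share the same medium and handling.
2. Record the induced and uninduced values as well as the ratio. If the induction ever changes substantially, you can then see which one moved.
3. Allow a generous working range, roughly 15- to 25-fold for now. Three runs are too few to set strict limits, and an occasional 17 or 23 is no reason to discard an experiment.

If you report it, "20 ± 1-fold induction (mean ± SD, three independent experiments)" covers everything.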